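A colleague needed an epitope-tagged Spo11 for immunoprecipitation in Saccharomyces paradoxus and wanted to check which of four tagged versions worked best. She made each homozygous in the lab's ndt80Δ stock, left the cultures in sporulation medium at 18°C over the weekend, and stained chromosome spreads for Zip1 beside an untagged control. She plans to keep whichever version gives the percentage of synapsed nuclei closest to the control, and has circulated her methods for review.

This test could approve a badly impaired protein. A tag can weaken Spo11, and in S. cerevisiae prolonged ndt80 arrest can lift some weak alleles from occasional partial synapsis to synapsis in almost all nuclei. Other alleles gain little, so treating the four constructs identically does not protect their ranking. The untagged control has little room to improve and cannot reveal the problem. Continued break formation is the likely cause.

She should repeat the comparison in NDT80 diploids at one temperature. A pilot series for each construct will show when Red1-positive nuclei and synapsis peak. At that time, she should costain Red1 and Zip1, choose at least 100 nuclei by Red1 alone, and report the fraction with two or more Zip1 lines, plus the share of those with lines throughout. A single line may be a polycomplex and does not count. The preferred tag should also lead in the samples just before and after.

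The evidence comes from one slow S. cerevisiae background, so the size of the effect in her species is uncertain. Comparing her weekend slides with the new ones will show it.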